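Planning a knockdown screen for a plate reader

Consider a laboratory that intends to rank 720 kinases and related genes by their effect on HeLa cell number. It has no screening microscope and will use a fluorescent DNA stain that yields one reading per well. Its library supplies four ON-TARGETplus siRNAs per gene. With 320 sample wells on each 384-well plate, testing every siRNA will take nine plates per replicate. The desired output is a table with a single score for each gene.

Separate wells reveal what each sequence does, but this table will discard that information. In HeLa screens of cell number, a pool of four siRNAs can agree with independent libraries at least as well as the mean of the same four tested individually. Pooling would reduce each replicate from 2,880 sample wells to 720.

**Choose the format.** The comparison has come out differently in different laboratories and should be made locally. Screen a plateful of random genes in both formats, in duplicate. Build a reference by averaging independent siRNAs from another vendor against those genes, and calculate

D = r(pools, reference) − r(averaged singles, reference),

where r is the correlation across genes. Bootstrap over genes to obtain an interval for D. Adopt singles if they are clearly superior, or pools if the lower bound excludes a loss of practical importance. When neither holds, or both correlations are close to zero, enlarge the gene set or the reference. Where no pilot is possible, pools are the default.

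**Transfect.** For pools, combine 0.4 pmol of each siRNA with 0.1 μl of RNAiMAX per well. A final volume of 80 μl gives 20 nM total siRNA. Stain and read after 72 hours, and perform the whole screen twice independently.

**Score.** Correct the fluorescence for batch effects, then calculate Z = (x − mean)/SD, using the mean and standard deviation of the corrected sample wells. Order the genes by their average Z across the two runs.

**Confirm.** This step deserves the spare plates, because variation between sequences exceeds technical variation. Identical reagents usually correlate at roughly 0.5 or higher between runs, whereas different single siRNAs for the same genes show almost no correlation. Close duplicates therefore show that a reagent behaves consistently without establishing which gene is responsible. When the two runs agree, omit a third and test the leading genes with previously unused sequences.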